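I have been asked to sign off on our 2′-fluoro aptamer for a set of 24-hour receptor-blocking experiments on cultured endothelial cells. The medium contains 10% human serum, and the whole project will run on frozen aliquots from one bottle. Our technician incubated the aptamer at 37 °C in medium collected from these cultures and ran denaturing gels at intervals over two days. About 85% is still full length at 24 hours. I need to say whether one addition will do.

These bands fade as nucleases cut the aptamer, at a rate that can differ more than tenfold between human sera. If this molecule were headed for patients, I would need several sera, sampling from minutes onward, and a clinically validated aptamer alongside it. But it will only ever meet serum from our one bottle, and that is what we tested. I can read the curve as it stands. With 85% remaining after the full exposure, one addition is enough, and I will approve the experiments.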